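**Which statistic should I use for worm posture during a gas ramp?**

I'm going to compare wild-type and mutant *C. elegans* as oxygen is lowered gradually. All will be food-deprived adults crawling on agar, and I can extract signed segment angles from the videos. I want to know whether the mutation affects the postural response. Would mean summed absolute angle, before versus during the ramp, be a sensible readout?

**Best answer**

Keep it, but add undulation and turning amplitudes. When oxygen slides from 21% to 4% over three minutes, forward-crawling, food-deprived worms reduce the first and increase the second, and your sum changes only a little. A mutant lacking the response could therefore look much like a wild type responding normally.

To get the amplitudes, run PCA on pooled wild-type angles from frames with good midlines. Use these components, known as eigenworms, for the mutant as well, so that both strains are measured against identical shapes. Mean-centre each angle over time, project onto the top two components, transform back and add the means again. Call the result U, and call the original angles A. For each frame, calculate:

- Undulation amplitude is `sum(abs(U))`.
- Turning amplitude is `sum(abs(A - U))`.
- Total bending is `sum(abs(A))`.

Restrict the data to forward movement, then find each worm's change from baseline to ramp in each measure. Your sample size is the number of worms. Compare the genotypes on all three changes, and report them side by side.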